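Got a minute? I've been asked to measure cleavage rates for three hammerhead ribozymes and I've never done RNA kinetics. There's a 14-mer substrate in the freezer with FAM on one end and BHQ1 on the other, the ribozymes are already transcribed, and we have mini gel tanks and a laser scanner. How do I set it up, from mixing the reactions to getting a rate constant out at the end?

I'd run single-turnover reactions, with ribozyme in excess, and follow them on a denaturing gel. First check that your 14-mer matches each ribozyme's binding arms.

For a 50 µL reaction, use final concentrations of 1 µM ribozyme, 100 nM substrate and 50 mM Tris at pH 7.5, all RNase-free. Heat without magnesium to 90 °C for one minute, then equilibrate at 25 °C for 15 minutes. Take a zero sample and start by adding magnesium chloride to 10 mM.

At 0.25, 0.5, 1, 2, 5, 10, 30 and 60 minutes, transfer 4 µL into waiting tubes containing 12 µL of 95% formamide with 25 mM EDTA. Heat briefly, run on 20% acrylamide with 7 M urea, and scan on the FAM setting without saturation. Keep tracking dyes in a spare lane, as they can obscure bands.

The uncut band may be bright, since BHQ1 can lose most of its quenching in the gel. To correct for what remains, run equal loads of uncut and fully cleaved material and divide the cleaved signal by the uncut signal to get f. Calculate fraction cleaved as P/(P + fS), where P and S are the product and substrate intensities. Fit F(t) = A(1 − exp(−kt)), where A is the plateau and k your observed rate constant, often around 1 per minute for minimal hammerheads.

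Run triplicates and a no-ribozyme control, and double the ribozyme once to confirm saturation. If cleavage outruns your pipetting, compare all three in MES at pH 6.5.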